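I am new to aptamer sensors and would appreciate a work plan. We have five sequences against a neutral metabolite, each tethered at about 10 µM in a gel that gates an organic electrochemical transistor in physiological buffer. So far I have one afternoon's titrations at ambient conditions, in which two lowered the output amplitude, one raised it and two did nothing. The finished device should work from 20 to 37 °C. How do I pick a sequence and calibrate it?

Screen all five at several controlled temperatures, and give each a separate polarity at each one. Temperature seems to shift the shapes an empty aptamer adopts, so binding may compact the layer, extend it or barely move it. Your afternoon's ranking could thus discard a good binder or hand you a backward calibration. Capacitance goes roughly as εA/t, permittivity times area over thickness, which would explain how a neutral target registers even when Donnan estimates predict almost nothing.

1. Cast at least three gels per sequence, plus nonspecific DNA gels, matching loading and buffer.
2. Control the gel itself at 18, 21, 25, 30, 35 and 37 °C. If time is short, use 21, 25 and 35 °C plus your operating temperatures.
3. At every setting, repeat blanks until they are steady. Add metabolite from low to high, incubating for 15 minutes each time.
4. Toggle the gate, measure the amplitude ΔV, and compute R = ΔV − ΔV₀ with that setting's blank. Preserve the sign.
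5. For responses clearly beyond the controls, fit R = Rmax·c/(KD + c), where c is free metabolite. Treat KD as apparent, since tethering can weaken sequences unequally.
6. Sample more temperatures near any zero or sign change. Choose a sequence that remains strong and keeps its direction over 20 to 37 °C. If none does, thermostat the device away from its null.

Then confirm that transfer curve shifts match the amplitudes, and that capacitance changes from non-faradaic impedance flip when the signal does. At a null, calorimetry separates silent binding from lost binding. A slope of binding enthalpy against temperature, ΔCp, near zero suggests little refolding. Circular dichroism with and without metabolite offers a second check.

This picture rests on two cortisol aptamers on one platform, with thickness only inferred, so your sequences may reverse elsewhere or never.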